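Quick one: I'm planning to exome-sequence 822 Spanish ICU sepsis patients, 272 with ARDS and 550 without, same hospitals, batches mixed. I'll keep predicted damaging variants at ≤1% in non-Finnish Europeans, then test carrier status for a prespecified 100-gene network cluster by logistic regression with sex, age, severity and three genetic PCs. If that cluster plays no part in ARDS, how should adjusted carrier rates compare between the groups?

Under the null, carrier rates can differ systematically only if something tied to ARDS also changes which variants are present or detected.

Ancestry is the first candidate. The frequency filter does more than select rare alleles: it also admits variants that are uncommon in non-Finnish Europeans but commoner in North African, Latin American or Roma populations. Patients with such ancestry could carry more qualifying variants regardless of function. To bias the comparison, however, that ancestry must differ between groups and escape adjustment. As a rough illustration, a five-point excess among cases of a subgroup with 60% carriers instead of 40% would raise their carrier rate by one point, an odds ratio near 1.04 before adjustment. Both groups come from the same hospitals, and the leading PCs should capture the ancestry differences with the largest effects on burden. The remainder is likely to be small beside sampling error.

The sample and its processing come next. Capture and sequencing affect which variants are called, but mixed batches spread those effects across both groups. If the DNA comes from blood, it may also contain clonal haematopoietic mutations or traces of donor DNA from transfusion. Clonal mutations concentrate in a few genes and largely track age, which is in the model, while leukoreduced blood contributes too little DNA to create germline heterozygous calls. Neither is likely to shift a 100-gene carrier rate appreciably.

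Adjusted carrier rates should therefore be about equal, with an odds ratio near 1. If roughly 30 to 70% of patients are carriers, chance alone would usually give estimates between about 0.75 and 1.35. Because the cluster is prespecified, the test should reach p below 0.05 about one time in twenty, and the design stands as planned.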